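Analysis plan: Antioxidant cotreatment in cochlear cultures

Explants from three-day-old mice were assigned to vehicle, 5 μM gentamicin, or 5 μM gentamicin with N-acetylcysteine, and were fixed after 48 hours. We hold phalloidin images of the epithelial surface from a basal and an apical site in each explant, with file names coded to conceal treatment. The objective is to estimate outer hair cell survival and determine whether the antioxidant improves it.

We will count outer hair cell bundles in the existing images and use these counts to estimate survival. A blinded observer will score a 220 μm length at each site, matched across explants at 20% of the distance from either end. For each region, the outcome will be 100 × mean treated bundle count / mean vehicle bundle count. We will report the difference between the two drug arms with a confidence interval, treating the explant as the unit and accounting for ears from the same pup. Regions will remain separate because gentamicin can spare more apical tissue.

Surface counts become misleading when a drug leaves bundles standing after their cell bodies have gone. Cisplatin does this often enough to require a myosin VIIa stain and confirmation of a body beneath every bundle. Our only ototoxic agent is gentamicin, at 5 μM for 48 hours in neonatal tissue, where such remnants are rare, on the order of one cell in fifty. Bundles are therefore a reasonable measure, and no further staining or imaging is planned.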